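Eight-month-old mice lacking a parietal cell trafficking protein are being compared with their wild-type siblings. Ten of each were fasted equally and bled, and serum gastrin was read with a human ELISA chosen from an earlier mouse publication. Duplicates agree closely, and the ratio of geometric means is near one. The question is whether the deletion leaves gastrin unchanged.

The calibrator is human, but the samples are murine. Model each reading as y = b + rG, where b is background, G is gastrin and r is the response to mouse hormone. The group ratio, (b + rG₁)/(b + rG₀), approaches one whenever background dominates. Human spikes can still recover, and both terms can dilute linearly.

Alongside those checks, therefore, vary G itself by assaying known hypergastrinaemic mice against matched normals. Unless they separate roughly as expected, switch to a mouse-validated radioimmunoassay. This mechanism is only one possibility, but the test does not depend on it.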